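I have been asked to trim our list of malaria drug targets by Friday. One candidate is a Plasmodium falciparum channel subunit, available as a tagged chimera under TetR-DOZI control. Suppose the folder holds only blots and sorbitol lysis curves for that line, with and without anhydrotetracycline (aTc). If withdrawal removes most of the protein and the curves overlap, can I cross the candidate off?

Overlapping curves would not tell me that either culture is normal. A line of this kind can have impaired transport even on aTc, and comparing it with itself hides that. I need the unmodified parent, with and without aTc, assayed beside both arms at the same stage in at least three independent trials. I will compare each arm's reciprocal lysis half-time with the parent's. If both are equally low, I will report an impaired line, cause unknown, with no detectable further effect of depletion. The candidate stays on the list for now.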